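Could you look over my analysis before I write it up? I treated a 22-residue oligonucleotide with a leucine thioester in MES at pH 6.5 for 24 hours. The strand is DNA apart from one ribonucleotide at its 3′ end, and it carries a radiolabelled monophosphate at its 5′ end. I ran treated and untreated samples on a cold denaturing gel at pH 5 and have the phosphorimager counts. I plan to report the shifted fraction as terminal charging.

Go ahead with that calculation. A 5′-monophosphate causes trouble when it sits on the reacting sugar, as in AMP, where its extra charge probably weakens the diol's acidity. That is why small-molecule screens use nucleosides. Your label is at the far end of the strand, and the reacting residue has the normal phosphodiester linkage.

Subtract background, then divide shifted counts by shifted plus unshifted counts, with no phosphate correction. Results with this chemistry vary across labs, so check your band assignment with an all-DNA strand, which should barely shift.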